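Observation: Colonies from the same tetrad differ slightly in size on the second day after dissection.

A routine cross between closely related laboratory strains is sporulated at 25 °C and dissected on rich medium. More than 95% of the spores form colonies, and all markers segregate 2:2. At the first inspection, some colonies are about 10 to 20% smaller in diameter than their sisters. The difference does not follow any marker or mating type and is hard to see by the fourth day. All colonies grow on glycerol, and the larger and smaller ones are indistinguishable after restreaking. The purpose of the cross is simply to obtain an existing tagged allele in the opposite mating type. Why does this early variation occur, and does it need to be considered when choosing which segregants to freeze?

This is normal variation, and it needn't influence which segregants you freeze.

The likeliest cause is that spores germinate at slightly different times. Each colony starts from one cell, so a delay of an hour or two in the first division is still visible on day two. Small differences in spore size, stored reserves and position on the plate can contribute. As colonies enlarge, their expansion becomes limited by nutrient supply and the early lead stops showing.

Your restreak is the informative test, because a heritable growth defect would have reappeared. High viability, 2:2 segregation and growth on glycerol all agree that this is a healthy cross.

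Choose two or three segregants with the tag, the desired mating type and the right background markers, preferably from different complete tetrads. Purify each to a single colony, confirm the mating type with testers, and check the tag by PCR if you have only followed its marker. Freeze fresh cultures in 15 to 20% glycerol at −80 °C, using one as the working strain and keeping the others as backups. It is also worth saving an untagged segregant with the same mating type and other markers, which makes a convenient matched control later.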